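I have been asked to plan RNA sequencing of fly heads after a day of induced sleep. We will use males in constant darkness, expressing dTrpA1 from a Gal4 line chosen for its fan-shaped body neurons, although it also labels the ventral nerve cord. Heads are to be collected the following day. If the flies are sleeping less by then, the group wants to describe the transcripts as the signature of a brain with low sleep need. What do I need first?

My sample label assumes that the flies would stay awake because they had already slept enough. I need to test that before freezing anything. There is a brain-and-cord driver for which dark-housed males sleep extra during activation and less afterward, yet adding tsh-Gal80 removes the later drop and leaves strong induction. Its drop needs cells that the induction can do without. Sequencing only heads won't protect me, since cells elsewhere would still have been activated. Neither will parental controls, which lack activation everywhere.

Here is my order of work.

1. I will get the tsh-Gal80 stock, which suppresses cord expression, and build driver plus dTrpA1 flies with and without it. Each version gets its own parental controls.
2. I will image a GFP reporter in brain and cord for both versions, keeping the confocal settings fixed. I want the cord signal suppressed and the brain pattern intact.
3. I will record all groups together for a baseline day at 22°C, 24 hours at 29°C and a recovery day at 22°C.
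4. I will subtract each fly's baseline sleep from its warm day and, separately, from its recovery day. After comparing these changes with the parents' changes, I will test the two versions directly against each other in each phase.
5. I will check induction first. If Gal80 weakens it, a smaller drop could just reflect less extra sleep, and I can't interpret the difference.

With induction matched and suppression confirmed, an unchanged drop means that cord expression isn't needed. I could then sequence as planned, treating homeostasis as a hypothesis still to be tested.

If the drop shrinks or disappears, I will report that tsh-Gal80-sensitive cells contribute to it. In that case I will strike "low sleep need" from the sample sheet and collect heads from the Gal80 flies, labelled "after induced sleep".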